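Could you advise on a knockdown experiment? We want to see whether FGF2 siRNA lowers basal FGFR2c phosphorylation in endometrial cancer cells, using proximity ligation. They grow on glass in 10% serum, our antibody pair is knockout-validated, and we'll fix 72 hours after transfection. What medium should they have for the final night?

Most people would worry first about nonspecific puncta, but your knockout validation covers that. I'd think about any late change in living conditions, because cells adapt to it and you then measure the adaptation. Even tissue dissociated on ice turns on stress genes that can pass for native expression.

The customary change here would be overnight starvation, which can itself lower cellular FGF2 while leaving responses to added ligand intact. Your control cells would resemble the knockdown, and you'd wrongly decide that their FGF2 contributes nothing.

Labs disagree across cell types, with some FGF loops continuing serum-free, so test yours. Run control and FGF2 siRNA in fresh 10% serum as the main experiment, with a duplicate set in 0.5% for the last 16 hours. Stain for FGF2 in all four groups. If starved controls lose both ligand and puncta, read the knockdown's effect in full serum.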